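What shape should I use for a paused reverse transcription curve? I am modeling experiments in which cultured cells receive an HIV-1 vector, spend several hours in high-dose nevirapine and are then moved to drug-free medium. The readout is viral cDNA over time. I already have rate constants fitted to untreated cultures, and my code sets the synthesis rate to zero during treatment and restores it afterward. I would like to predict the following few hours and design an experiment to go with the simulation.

Best answer: Predict a plateau or a gentle climb, shallower than the start of an untreated infection. Late products should be held back more than early ones. Restoring the full rate at the medium change is likely to overshoot, because inhibition can outlast the treatment.

Two estimates show why. The relative rate is roughly 1/(1 + C/K), where C is drug concentration and K is about 0.1 μM. From a 10 μM dose, retaining 1% halves the rate and retaining 10% lowers it about elevenfold. Also, if coated particles decay at roughly 0.3 per hour, only exp(−0.3 × 4), or about 30%, survive a four-hour wait. Adding decay alone can still overpredict recovery, however, and drug retention remains an unproven explanation.

Make recovery something you measure:

1. Include untreated, pulsed and continuously treated cultures with identical medium changes. Only a rise above the continuous arm counts as a restart.
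2. Quantify early and late cDNA at removal, each hour afterward and once much later. That final sample helps separate postponed synthesis from permanent loss.
3. Put all curves on one untreated scale, then compare the slope after removal with the initial untreated slope. This is the decisive comparison. Scaling each curve to its own peak makes partial recovery look complete.
4. Change the dose, duration and number of washes. A benefit from washing points toward carryover, while a deficit that grows with duration points toward loss of competent particles.
5. Examine residuals after removal separately. If predictions run high, add a lag or a fraction that never resumes, and test the revision on a schedule you did not fit.

Treat removal as a synchronized start only if these measurements support it. Infectivity read days later cannot resolve the question.

The evidence is thin and concerns high-dose nevirapine removed from 293T cultures by medium exchange. Gentler pulses, thorough washing, other drugs or other cells may recover sooner.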